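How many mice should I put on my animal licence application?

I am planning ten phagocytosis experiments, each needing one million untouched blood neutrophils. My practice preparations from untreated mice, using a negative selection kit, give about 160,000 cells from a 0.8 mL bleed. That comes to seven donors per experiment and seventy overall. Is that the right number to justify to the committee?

Mouse blood neutrophils often carry attached platelets, which lowers their recovery by negative selection, so seventy may be more than you need. Washing will not detach them. Request a pilot in which donors receive platelet-depleting anti-GPIbα, about 2 µg/g intravenously, several hours to a day before bleeding. Yield may double or better, though support for that is thin. Check against isotype controls that you recover a larger fraction of starting neutrophils without activating them. Then calculate donors per experiment as one million / (measured yield per mL × 0.8 mL), rounded up.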